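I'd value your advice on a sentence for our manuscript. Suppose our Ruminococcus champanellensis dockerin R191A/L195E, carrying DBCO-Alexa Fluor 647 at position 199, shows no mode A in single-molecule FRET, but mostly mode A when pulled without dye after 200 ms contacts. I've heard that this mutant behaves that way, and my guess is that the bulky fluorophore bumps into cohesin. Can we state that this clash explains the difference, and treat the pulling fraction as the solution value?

No, both claims go too far. The acceptor label does disfavor mode A in this mutant, and you can say so plainly. A fluorophore clash is unproven, since the attachment chemistry could be responsible. Brief contacts may also sample a different population from the one in solution.

Pull labeled and unlabeled mutant under identical conditions, as close to your FRET buffer and binding time as practical, with wild type confirming mode A detection. Attribute only that difference to labeling, report the fractions as pulling results, and don't call the mutant a knockout.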